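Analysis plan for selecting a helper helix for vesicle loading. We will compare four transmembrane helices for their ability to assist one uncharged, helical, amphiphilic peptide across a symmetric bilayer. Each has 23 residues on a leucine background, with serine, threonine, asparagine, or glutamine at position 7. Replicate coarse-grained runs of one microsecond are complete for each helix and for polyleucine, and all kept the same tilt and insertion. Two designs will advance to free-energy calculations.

Water penetration will be the ranking measure. It can mislead when designs place their polar residues at different depths, because residues near the midplane assist crossing by depleting lipid tails without bringing in water. Such a series needs a tail count in a thin central slab. Here every substitution is at position 7 and the helices sit alike in the membrane, so only residue type changes. Greater hydration should then indicate a lower barrier.

For each run, we will average the number of water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane center vertically, then subtract the polyleucine mean. Because the site is off center, we will also inspect the leaflets separately. Differences smaller than the replica error will be reported as unresolved.

The two designs with the most excess water will advance. Experience with such proxies varies among laboratories, so we will check that the calculated barriers follow the predicted order and fall below the barrier with polyleucine.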